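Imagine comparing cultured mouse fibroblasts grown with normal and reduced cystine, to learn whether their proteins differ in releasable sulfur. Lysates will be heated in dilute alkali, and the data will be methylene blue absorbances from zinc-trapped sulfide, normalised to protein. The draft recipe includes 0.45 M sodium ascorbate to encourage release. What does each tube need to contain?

The corrected absorbance is proportional to the sulfide released, multiplied by the fraction recovered and the colour formed per unit recovered.

Release needs only heat and alkali, including in cultured cells. Ascorbate is thus dispensable, and it might reduce any of those terms. With albumin in 0.2 M NaOH at 80 °C, the proposed dose lowers the overall signal steeply, though which term suffers is unsettled. It follows that ascorbate should go. For the alkali, about 0.2 M trisodium phosphate is preferable, given its lower scatter with albumin.

Recovery needs zinc present during heating, as adding it later loses around four-fifths. So include zinc acetate, heat capped at 95 °C for 45 minutes, and assay the washed precipitate.

Is this sure to work? Reductant-free release works in cells, but a higher signal from omitting ascorbate is not guaranteed. Suppression hasn't been established for fibroblast proteins or hot phosphate. Triplicate lysates and blanks, with and without ascorbate, would reveal a loss. Since release doesn't require it, run the comparison without it.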